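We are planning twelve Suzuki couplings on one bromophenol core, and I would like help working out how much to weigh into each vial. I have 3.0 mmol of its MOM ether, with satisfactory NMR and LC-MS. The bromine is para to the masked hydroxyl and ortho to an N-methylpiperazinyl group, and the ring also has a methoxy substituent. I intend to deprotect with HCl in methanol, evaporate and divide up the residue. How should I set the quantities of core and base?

Change the deprotection first, because it determines what you will be weighing. With those donors around the bromine, HCl can give some debrominated arene, which cannot couple, and some aryl chloride, which will couple sluggishly at best. Acid probably releases bromine reversibly, and chloride turns it into a chlorinating mixture. HBr releases Br₂ instead, which can restore the core.

Dissolve the free base at 0.1 M in dry methanol, without scavengers, and cool to −60 °C. Slowly add acetyl bromide at 0.30 mL per mmol, or 0.90 mL for everything. Stir for 30 minutes, then for about 12 hours at room temperature. Confirm conversion and evaporate to the hydrobromide. These conditions have little precedent, so pilot them.

Before dividing the solid, inspect its LC-MS for the chloride, a 3:1 pair 44 below the ⁷⁹Br ion, and the debrominated arene, 78 below.

Next, determine n, the number of HBr units per molecule, by halide analysis. Weigh the core using the free-base molar mass plus 80.91n g/mol, and add n extra equivalents of base to each coupling.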